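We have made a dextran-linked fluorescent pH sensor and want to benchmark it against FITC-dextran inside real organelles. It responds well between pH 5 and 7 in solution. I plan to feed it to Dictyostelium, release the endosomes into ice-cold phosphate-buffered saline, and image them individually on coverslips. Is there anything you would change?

Replace the saline, from lysis through imaging, with 210 mM sucrose, 20 mM HEPES, 6 mM K₂SO₄, 6 mM NaCl, 1 mM MgCl₂ and 1 mM fresh dithiothreitol, set to pH 7.3 with Tris. Saline far exceeds the roughly 25 mM monovalent ion level above which these endosomes can cluster and lose their acidity. A good sensor could then appear unresponsive, and ATP might not reacidify them. Because reports conflict, first try both buffers with FITC-dextran alone, checking pH and whether the vesicles stay separate.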